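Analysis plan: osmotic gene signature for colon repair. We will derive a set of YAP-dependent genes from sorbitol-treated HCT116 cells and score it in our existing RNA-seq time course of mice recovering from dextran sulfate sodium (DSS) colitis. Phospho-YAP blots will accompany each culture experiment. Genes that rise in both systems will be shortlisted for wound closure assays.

The usual treatment, 0.2 to 0.5 M sorbitol, would build the signature from the wrong response. Those doses raise inhibitory YAP phosphorylation, whereas 0.1 M lowers it and induces target genes. Colonic contents gain only about 100 mOsm/kg early in regeneration, equivalent to 0.1 M sorbitol.

We will therefore add 222 µL of 1 M sorbitol in medium to each 2 mL well, give controls equal plain medium, and lyse for protein at 20 minutes. Sequencing will proceed only if phospho-S127 and phospho-S381 fall relative to total YAP, and CTGF and CYR61 transcripts rise in parallel wells. A faint effect will not justify more sorbitol.

OXSR1 knockout should remove both changes, while NLK knockdown should spare the fall in phosphorylation.

Because findings differ between laboratories, we will first locate the reversal in our cells using 0, 0.05, 0.1, 0.2 and 0.4 M at matched time and density. Any agreement between the signature and the mouse data will be reported as correlative.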